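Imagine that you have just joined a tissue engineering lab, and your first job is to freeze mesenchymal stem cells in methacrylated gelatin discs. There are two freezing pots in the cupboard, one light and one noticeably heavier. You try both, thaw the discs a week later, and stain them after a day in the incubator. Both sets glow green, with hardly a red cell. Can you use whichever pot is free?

You cannot tell yet. Those pots have no thermostat. Their insulation, mass and starting temperature determine how they cool, and two sold for the same job can be about threefold apart.

So give each pot a rehearsal. Put a temperature logger's probe in a vial of freezing medium, load the rest normally, close the lid tightly and record the descent about four times. Time the passage from minus ten to minus forty. Thirty minutes means one degree per minute, which is your target. Ten minutes means three, so you add insulation and try again.

What about all that green? It tells you that membranes were intact on day one. An injured cell can manage that while secreting little, never dividing again and dying by day four. Keep discs until 96 hours, beside unfrozen ones from the same batch, and check deaths, VEGF and total cells at both times. Remember to multiply density by volume, because discs contract.

The evidence does not condemn every lightweight pot. Your own curves and cultures must settle the choice.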